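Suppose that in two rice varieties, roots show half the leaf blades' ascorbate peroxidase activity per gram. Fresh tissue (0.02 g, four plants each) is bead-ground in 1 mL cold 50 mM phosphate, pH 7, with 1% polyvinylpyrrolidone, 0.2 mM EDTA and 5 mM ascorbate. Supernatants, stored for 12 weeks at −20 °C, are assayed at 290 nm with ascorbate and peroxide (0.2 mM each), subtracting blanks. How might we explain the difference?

A biological explanation is readily available. Leaf blades generate peroxide during photosynthesis and contain much more soluble protein per gram than watery roots. Roots could therefore have half the activity per gram with equal or greater activity per milligram of protein. However, the assay measures what survived twelve weeks in a freezer, and the ratio holds only if both extracts lost the same fraction.

That is doubtful in this mixture. Freezing concentrates solutes, and if the buffer is sodium phosphate, crystallisation of its dibasic salt can lower the pH by two or three units. Potassium phosphate shifts much less. The tissue is diluted about fiftyfold, leaving little protective protein, especially in root extracts. Polyvinylpyrrolidone binds phenolics and may offer some protection, but cannot be assumed to preserve this labile haem enzyme.

Ascorbate protects the enzyme initially, but can oxidise over months at −20 °C. EDTA suppresses copper catalysis yet leaves iron redox-active, so any iron deposits on the rice roots could hasten that loss. Once ascorbate is depleted, traces of peroxide inactivate the enzyme, particularly the chloroplast forms in leaves. The bias could thus run either way. Retaining 40% of activity in roots and 80% in leaves would create the entire difference, and unequal losses of that size are plausible. Blanks cannot reveal dead enzyme, and both varieties would share the artefact.

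The result therefore cannot yet be read as a twofold difference in living tissue. Activity at harvest is probably underestimated, and the ratio may combine protein content with unequal storage survival. Fresh root and leaf extracts should be assayed on the day of grinding, with activity expressed per gram and per milligram of protein, then compared with frozen aliquots. A physiological explanation is warranted if the gap is present in the fresh extracts.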